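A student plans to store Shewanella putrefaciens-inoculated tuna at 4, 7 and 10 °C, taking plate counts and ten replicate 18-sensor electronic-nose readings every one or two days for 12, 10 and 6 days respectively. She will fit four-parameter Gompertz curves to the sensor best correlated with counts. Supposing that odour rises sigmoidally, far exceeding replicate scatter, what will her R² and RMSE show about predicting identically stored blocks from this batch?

Let's imagine that her curves fit beautifully, yet predict another block from the same batch badly. What could the fit statistics have missed?

We would first suspect that the curves had fitted noise, because R² and RMSE come from the readings used to build them. With daily sampling, we have 13, 11 and 7 time points, each with ten readings, against four parameters per curve. For 70 independent readings, we expect prediction error to exceed fitted error by roughly 4/70, or 6%. A smooth Gompertz curve has little freedom to chase scatter, and we are told that the sigmoidal rise far exceeds that scatter. Even doubling a residual error of 3% of the range would leave a useful prediction. The one schedule to avoid is alternate days at 10 °C, since four time points would let four parameters pass through every mean.

Next we might suspect the choice of the best sensor out of 18. That could produce a lucky winner if all the signals were weak. Here the odour trend is strong, so selection will mostly be among sensors that really track spoilage, and it adds little optimism.

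Finally, we could have understated variation between blocks if the ten readings all came from one piece. But these blocks share a batch, inoculation and storage temperature, so their differences are unlikely to rival the whole rise from fresh to spoiled. Calculating RMSE from individual readings on separate blocks includes that variation, whereas calculating it from daily means describes only the average.

We should therefore expect a high R² and a small RMSE, and these will be a fair, slightly optimistic guide to predicting the sensor response of identically stored blocks from this batch. Overfitting is unlikely to change that conclusion. The figures apply to odour over the sampled times and temperatures, while accuracy for plate counts depends on the separate relationship between sensor and count.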